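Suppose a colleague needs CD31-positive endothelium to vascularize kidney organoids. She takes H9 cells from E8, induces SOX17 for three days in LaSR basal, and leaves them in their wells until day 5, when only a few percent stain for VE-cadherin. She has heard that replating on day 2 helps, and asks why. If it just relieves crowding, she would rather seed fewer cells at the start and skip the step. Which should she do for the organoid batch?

She should replate. The benefit under her conditions is known, and she can expect VE-cadherin positivity to approach one half, but the reason has not been established. Lower density may contribute. So might dissociation, fresh laminin or Y-27632, and thinner initial seeding would supply none of those. Replating might also select the cells that are converting, improving purity without producing more of them. Her shortcut depends on one unproven explanation being right.

Her routine attempt therefore gives her no reason to abandon SOX17. It also lacks the FGF2 she needs for CD31. She should prepare the batch as follows.

1. Keep maintaining the cells in E8. Start at 10% confluence in LaSR basal, which is Advanced DMEM/F12 with 2.5 mM GlutaMAX and 60 µg/mL ascorbic acid.
2. Give 1 µg/mL doxycycline until day 3 and 5 µg/mL until day 5, changing the medium daily.
3. On day 2, treat with Accutase for five minutes at 37°C. Reseed at 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632.
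4. Add 25 ng/mL FGF2 from that day onward. Neither VEGF nor EGF will replace it.
5. On day 5, count the cells and read VE-cadherin, CD34 and CD31 separately against an uninduced control.

If she later weighs SOX17 against another factor, she should run each in LaSR basal, mTeSR and plain DMEM/F12, with and without replating, keeping growth factors and maintenance medium alike. Medium can conceal a good factor too, as ETV2 converts roughly three times better in plain DMEM/F12 than in LaSR basal.

For the organoids, she should use the replated protocol with FGF2, multiply her cell count by the CD31-positive fraction, and use that number to decide how many plates to grow.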